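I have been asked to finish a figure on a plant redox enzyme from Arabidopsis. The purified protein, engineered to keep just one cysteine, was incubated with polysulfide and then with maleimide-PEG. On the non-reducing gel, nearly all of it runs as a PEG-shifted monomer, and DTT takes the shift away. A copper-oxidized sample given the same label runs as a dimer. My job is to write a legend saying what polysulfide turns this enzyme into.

Every polysulfide lane here has seen maleimide-PEG, so I have no view of the enzyme before labeling. Polysulfide can join two subunits, probably through a sulfur chain, and labeling can break that link. Even a completely dimeric sample could give this gel. The copper control cannot reassure me, because ordinary disulfides survive the label.

I will repeat the treatment and divide the sample three ways: no label, 1–5 mM maleimide-PEG, and label followed by excess DTT. These go side by side, unboiled, on non-reducing SDS-PAGE. The unlabeled lane matters most, since its dimer intensity divided by dimer plus monomer intensity estimates the crosslinked fraction.

If that lane shows monomer, I can write "persulfide or longer sulfur chain." If it shows dimer, I will describe a probable sulfur bridge cleaved during labeling. Evidence for such cleavage is narrow, so my enzyme needs its own check. Until then, the legend can say only that sulfur was apparently incorporated, giving a DTT-reversible adduct consistent with a persulfide or a labile bridge.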